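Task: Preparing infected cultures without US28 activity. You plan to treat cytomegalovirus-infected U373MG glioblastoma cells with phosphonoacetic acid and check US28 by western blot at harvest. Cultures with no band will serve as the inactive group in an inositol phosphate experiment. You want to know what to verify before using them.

Calling those cultures inactive would mislabel cells that retain most of their US28 signal. Blocking replication makes the protein essentially undetectable while inositol phosphate signaling stays strong.

Measure that signal in untreated, treated and US28-deletion infections side by side, with deletion controls given matching treatments. Confirm that untreated cultures exceed the deletion, then subtract the matching deletion reading as background. Treat anything well above it as active, however blank the blot. Deleting US28 brings the signal to background, so use an existing deletion strain for your inactive group.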